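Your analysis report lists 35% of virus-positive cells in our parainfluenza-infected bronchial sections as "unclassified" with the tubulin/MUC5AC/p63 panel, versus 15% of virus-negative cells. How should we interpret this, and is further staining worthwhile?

The likeliest explanation is that many of these are infected ciliated cells that have lost their identifying tubulin signal, and I think one further round of staining is worthwhile. Parainfluenza favours ciliated cells and can damage their cilia. However, "unclassified" only means that a cell met none of our three marker criteria, so the 35% versus 15% does not itself establish cilia loss or a preference for another cell type.

The main alternative is infection of cells the panel misses, particularly club cells, MUC5B-dominant secretory cells and intermediate cells. Goblet cells that have discharged their mucin would also drop out. Scoring could contribute too, because oblique sections separate cell bodies from their cilia, and swollen or fused cells are difficult to outline.

Before using more tissue, I would review about 50 unclassified cells from each group in the existing images, restricted to well-oriented epithelium, and check that the difference holds within each donor or specimen. If it disappears on review, the problem is mainly in the scoring.

Otherwise, I would stain viral antigen, FOXJ1, SCGB1A1 and DAPI together, adding tubulin if a channel is available. Neighbouring sections will not reliably contain the same cells, so co-staining matters. FOXJ1-positive infected cells without tufts would support cilia loss, whereas SCGB1A1 would point to secretory cells we had missed. Infection can also reduce FOXJ1, so for cells negative for both, the next step is a basal body marker such as centrin, together with MUC5B. A dense apical band of basal bodies is good evidence of ciliated identity.

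Include uninfected tissue, since virus-negative neighbours are also exposed to inflammation, and aim for at least 100 infected cells per specimen where possible. Until then, I would keep the category separate and report that infected cells more often lacked detectable lineage markers, noting that the ciliated share of infection may be underestimated.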